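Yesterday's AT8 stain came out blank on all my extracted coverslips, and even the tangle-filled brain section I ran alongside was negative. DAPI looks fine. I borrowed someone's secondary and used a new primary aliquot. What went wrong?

My bet is the borrowed secondary. The negative tangle section points to a shared reagent or imaging problem, so extraction is unlikely to be responsible.

1. The secondary may not match. AT8 is mouse IgG1, so you need anti-mouse IgG or anti-IgG1. Anti-rabbit, anti-IgG2a or anti-IgM won't work. Also check that its fluorophore suits the channel you imaged, since far-red is essentially invisible by eye.
2. The new primary aliquot may be mislabelled, already diluted or degraded. Try one that has worked before, at your usual dilution or about 1:500.
3. The secondary may have deteriorated through light exposure or repeated freezing. Replace it with a proven tube at 1:500.

Read the label and check the imaging settings first. If both are right, stain spare positive sections with the new AT8 plus a trusted secondary, a trusted AT8 plus the borrowed secondary, and both trusted reagents together. Whichever mixed pair fails identifies the culprit. If all three fail, make fresh buffers, block with BSA in TBS, and test the microscope with a previously good slide.

Keep yesterday's coverslips, because the primary is probably still bound if the secondary was at fault. Provided you can soak them off the slides in PBS, wash them and apply the correct secondary for an hour at room temperature.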